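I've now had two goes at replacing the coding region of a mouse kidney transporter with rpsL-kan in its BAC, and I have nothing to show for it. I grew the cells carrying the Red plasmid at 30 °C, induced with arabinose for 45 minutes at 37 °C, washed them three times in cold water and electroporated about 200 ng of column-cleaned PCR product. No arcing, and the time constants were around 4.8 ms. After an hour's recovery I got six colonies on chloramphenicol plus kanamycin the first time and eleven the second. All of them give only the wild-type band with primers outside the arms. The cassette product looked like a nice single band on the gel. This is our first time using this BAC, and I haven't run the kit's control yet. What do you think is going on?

My best bet is that recombination is barely happening, and those few colonies are background from carried-over template plasmid. Column cleanup doesn't remove it. If your template is a plasmid, use about 1 ng, treat the product with DpnI and gel-purify it.

First, restreak the colonies on both antibiotics and run PCR with one outside primer and one cassette primer. A real recombinant mixed with unmodified BAC can show only the wild-type band. If you get junction products, purify that clone. Otherwise, a small plasmid in a miniprep would confirm carryover.

Next time, run the kit control alongside your BAC, with and without induction. If the control fails, suspect Red expression. Use fresh L-arabinose (the D form won't induce) at 0.3 to 0.4%, added at an OD600 near 0.3, and maintain selection for the Red plasmid at 30 °C beforehand. Your electroporation sounds fine.

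If only the control works, confirm that your BAC strain still carries the Red plasmid, then check the arms. Verify their orientation, especially the reverse primer, and sequence both target sites in this BAC, since its mouse strain may differ from your reference. If they match, try flipping the cassette by exchanging the primers' cassette-binding segments, and re-pair your junction primers to suit. An rpsL-kan intermediate can be stable in only one orientation, though how often is unclear. Failing that, move to arms of 200 to 500 bp, which also help with large deletions.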